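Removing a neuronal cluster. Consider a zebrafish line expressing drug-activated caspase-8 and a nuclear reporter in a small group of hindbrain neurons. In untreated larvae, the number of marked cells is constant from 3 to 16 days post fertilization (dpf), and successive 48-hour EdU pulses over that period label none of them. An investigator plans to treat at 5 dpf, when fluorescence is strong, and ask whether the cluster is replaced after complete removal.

Strong fluorescence can be a poor guide to treatment age when a tissue is still adding cells. In the larval exocrine pancreas, for example, ablation during rapid proliferation leaves a remnant that soon expands, probably because immature cells switch on the transgene after washout. Treatment there is best postponed until proliferation declines.

This cluster, however, has a stable cell count and takes up no EdU. Development is supplying no new marked cells during the experiment, so waiting offers no advantage. The investigator should treat at 5 dpf as planned.

The ordinary procedure applies. Establish an effective dose and exposure for the line, treat alongside vehicle controls, and wash out the drug. Count intact reporter-positive nuclei at washout and at two-day intervals, allowing time for debris to clear before judging the kill. Divide each treated count by the age-matched control count to obtain the fraction remaining. If that fraction reaches zero and marked neurons later appear, they can be read as replacement after injury. Identifying their source requires lineage tracing.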